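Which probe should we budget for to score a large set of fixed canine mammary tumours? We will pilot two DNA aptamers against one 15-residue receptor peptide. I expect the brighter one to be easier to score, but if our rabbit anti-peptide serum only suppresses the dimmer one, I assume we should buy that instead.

That result alone should not decide the purchase. Antiserum can leave an aptamer's site exposed even on 15 residues. Genuine binders can escape blocking with PTEN in fixed mouse cerebellum, so check yours. Measure aptamer recovery on protein A beads carrying immune or pre-immune antibodies, with and without peptide. Enrichment needing both peptide and immune antibody removes the objection. Then assess recognition by recombinant-receptor competition and an immunoblotted pull-down. Both can miss extra targets, so knockout material is stronger if obtainable. Keep the brighter probe in contention and buy after testing.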